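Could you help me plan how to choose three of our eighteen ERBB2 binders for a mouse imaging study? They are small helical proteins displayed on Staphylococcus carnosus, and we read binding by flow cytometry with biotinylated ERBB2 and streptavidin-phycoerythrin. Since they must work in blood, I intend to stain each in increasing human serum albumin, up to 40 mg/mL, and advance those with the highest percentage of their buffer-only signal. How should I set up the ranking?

Change the benchmark before you rank anything. In this system, high albumin can raise the signal of proteins that keep binding ERBB2, so a clone scoring 100% could be partly competed. Non-binders stay at background, and subtracting them leaves the rise in place.

Add a reference, an unrelated protein that binds ERBB2 but not albumin. Run it with the candidates and a non-binder at every albumin concentration, including 0, 300 and 600 µM (about 40 mg/mL), keeping ERBB2 fixed.

Read the controls first. A rising reference with a flat non-binder means the baseline is shifting. If both rise, suspect nonspecific staining, and if the reference falls, suspect interference with the target or detection.

Then group the candidates. Those that rise with the reference retain binding, although weak competition remains possible. Those that fall while it holds or rises are likely competed. Don't rank by the size of the increase, even after dividing by the reference, because binders need not rise proportionally.

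Shortlist the clones that retain binding, and choose your three using affinities measured by surface plasmon resonance.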